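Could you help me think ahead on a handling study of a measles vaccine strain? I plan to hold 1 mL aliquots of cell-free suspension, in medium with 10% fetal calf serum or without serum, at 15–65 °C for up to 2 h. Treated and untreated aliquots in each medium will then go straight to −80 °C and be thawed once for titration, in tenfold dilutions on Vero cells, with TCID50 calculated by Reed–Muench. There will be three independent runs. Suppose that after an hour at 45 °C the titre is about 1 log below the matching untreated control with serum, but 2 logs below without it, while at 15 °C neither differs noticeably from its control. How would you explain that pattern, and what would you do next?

Measles virus needs an intact envelope and correctly folded attachment and fusion proteins, and warming damages these. Serum proteins can plausibly slow that damage, but I would weigh two other explanations.

Freezing and thawing could cost infectivity, particularly without serum. However, each treated aliquot is compared with a control frozen once in the same medium, so a proportional loss cancels. To create your pattern, freezing would have to remove an extra 90% specifically from warmed, serum-free virus. Some interaction is possible, but one that large is much less likely than direct heat inactivation.

Serum-free virus might also stick to the tube, or suffer more from pH drift as bicarbonate medium loses carbon dioxide. The unchanged titres at 15 °C argue against substantial loss from holding alone. Warming could increase drift, but a tenfold effect is unlikely in small, tightly capped tubes, and you can check the pH in virus-free blanks.

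I would read this as thermal inactivation with partial protection by serum: about 10% of infectivity survives an hour at 45 °C with serum, against 1% without, with no detectable loss at 15 °C. A consistent one-log gap exceeds the usual TCID50 scatter of roughly 0.3 log. Next, plot log loss against time at each temperature and compare slopes between media, treating titres below detection as limits. Then concentrate on the temperatures and holding times you actually encounter to set bench limits, keeping working stocks cold and in serum meanwhile.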